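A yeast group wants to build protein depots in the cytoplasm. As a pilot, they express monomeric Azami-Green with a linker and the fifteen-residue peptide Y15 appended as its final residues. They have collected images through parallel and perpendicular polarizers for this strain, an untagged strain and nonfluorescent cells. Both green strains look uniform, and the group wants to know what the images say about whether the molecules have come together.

Polarized light preferentially excites suitably aligned fluorophores. Fluorescent proteins tumble slowly, so their emission stays polarized unless energy hops to a differently oriented neighbor a few nanometers away. Clustering therefore shrinks the difference between the channels. Subtract the nonfluorescent background from each, then divide that difference by total emission:

r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥).

Here I∥ and I⊥ are the parallel and perpendicular intensities, and G corrects detector bias.

Lowering r requires only close neighbors, whereas a visible spot requires many molecules, apparently cross-linked through the cargo's own oligomerization. A uniform monomeric fusion thus has two readings.

If r is below the untagged value, small clusters probably exist. Co-express tagged tetrameric Azami-Green as a scaffold for visible depots.

If r is unchanged, check expression and suspect the layout, because Y15 can assemble poorly at the extreme C-terminus. Rebuild as Y15, glycine linker, protein, or insert HA between Y15 and the stop codon. Support for this rule is narrow and mammalian, so test all three layouts in yeast at equal expression.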